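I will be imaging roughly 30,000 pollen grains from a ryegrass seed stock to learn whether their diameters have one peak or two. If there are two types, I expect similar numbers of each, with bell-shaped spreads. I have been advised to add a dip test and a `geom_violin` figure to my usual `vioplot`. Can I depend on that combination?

Yes, for large, equal Gaussian groups whose means lie at least about 2.5 within-group standard deviations apart. At that spacing both checks find two modes, while default `vioplot` still shows one swelling. Closer types can escape detection.

Pass the unrounded diameters to `diptest::dip.test`, then draw them with `geom_violin`. A small p-value together with separate peaks means you should report multimodal pollen size, naming the test and plot. Should both come up empty, use the words "no evidence of multimodality" rather than calling the stock unimodal.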